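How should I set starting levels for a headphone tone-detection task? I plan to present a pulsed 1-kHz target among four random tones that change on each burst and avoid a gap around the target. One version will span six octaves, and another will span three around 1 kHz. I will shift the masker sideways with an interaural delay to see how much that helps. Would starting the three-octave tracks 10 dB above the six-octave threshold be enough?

Release scores in this task are differences between two staircase thresholds, one with the sounds together and one with them apart. A poor start or an unsuitable baseline can spoil the score.

Your 10 dB covers the roughly 4 dB predicted from tone density. However, for young, normal-hearing adults in free field, this sort of narrowing raises thresholds by about 20 dB on average. The cause is unknown, and listeners, practice and density may contribute. With headphones, that is a reason to check.

Have a few people do interleaved quiet, wide, narrow and density-matched wide tracks, all without the delay. Account for the matched masker's greater total level. Start narrow tracks at least 20 dB above the wide threshold, plus your usual margin. Abandon that allowance only if the gap disappears without matching. If matching closes it, control the tones near the target.

For the main experiment, interleave both ranges in each person, refer thresholds to quiet, and subtract the delayed-masker threshold from the undelayed one within each range. Budget for 20 dB until your check says otherwise.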